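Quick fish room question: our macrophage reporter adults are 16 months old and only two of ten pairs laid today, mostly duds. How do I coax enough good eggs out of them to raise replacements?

Your best bet is to outcross your reporter males to young wild-type females, about 4 to 10 months old. At 16 months egg quality is usually the main problem, and males often stay fertile longer. Set up a few reporter females with young males too.

Rest them for one to two weeks first, feeding two or three times daily, including live brine shrimp. Then set up as many tanks as you can the evening before, with one male to two females, a divider and a plastic plant. At lights on, move them into fresh water, pull the dividers and tilt the inserts to make a shallow end. Repeat weekly, keeping track of the males that deliver.

Collect promptly, remove duds that day and the next, and keep about 50 embryos per dish at 28.5°C. Screen for fluorescence at three days, expecting half to be positive from a single-insertion heterozygote. Raise 50 to 60 bright larvae from several parents, which only takes a few decent clutches.

If two or three rounds give nothing, ask the facility about IVF with reporter sperm and young eggs, and freeze some sperm at the same time. Keep the old fish until their replacements are growing well.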